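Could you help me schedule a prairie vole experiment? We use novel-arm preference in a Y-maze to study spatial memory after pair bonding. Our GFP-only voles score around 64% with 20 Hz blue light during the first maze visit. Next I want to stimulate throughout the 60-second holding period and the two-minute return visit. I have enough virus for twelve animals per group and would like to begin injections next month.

First, run tethered GFP-only voles with light throughout the holding period and return visit, and hold the main injections until they clearly beat 50%. Your 64% belongs to the old timing. Opsin-free mice can tolerate light during sampling yet lose their whole preference when it covers the delay and test, possibly because the flashes distract them. Support for this is slim, and voles may differ. Expect 50–55% for now, and let the pilot determine group size. If it shows no preference, change tasks, since extra voles cannot reveal a deficit.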